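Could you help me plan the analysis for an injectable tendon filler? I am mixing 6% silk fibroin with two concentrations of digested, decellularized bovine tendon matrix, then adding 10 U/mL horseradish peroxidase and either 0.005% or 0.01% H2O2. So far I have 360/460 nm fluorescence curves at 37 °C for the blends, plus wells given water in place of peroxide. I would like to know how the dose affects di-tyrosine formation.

Most people would subtract the water wells and compare plateaus. However, peroxidase with peroxide can deplete matrix fluorescence over the first ten minutes or so, and your higher dose may deplete it more. Water wells and pre-dose readings both overlook this, so you could underestimate the dose effect.

For each peroxide dose, prepare silk alone, both blends and both matrix concentrations alone, all with enzyme. Add enzyme-free matrix wells to check drift. The evidence comes from meniscus, so your plate must establish whether tendon behaves similarly.

Read immediately before and after dosing, then every few minutes. Use the post-dose value as F(0) if dilution is noticeable, and the pre-dose value otherwise.

For every matrix-only condition, find the averaged trace's trough, tmin. Calculate F(t) − F(tmin) from there onward, keeping the drop, F(0) − F(tmin), separately. Zero everything else at F(0), including matrix that never dips.

Overlay each blend on the sum of its silk and matrix curves, remembering that they may not be additive. Treat the dose effect as unresolved if adding each condition's drop to its blend's plateau changes the verdict.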